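A gene-delivery particle about 120 nm wide can register at over 400 nm when purified into plain buffer. The particles stick together, probably by their surface sugars, and light scattering sizes each cluster as one body. Repeating the reading merely reproduces the inflated size.

The difficulty is general. An instrument that cannot separate the members of a group reports fewer, larger individuals, and replication leaves that bias intact.

**Worked case**

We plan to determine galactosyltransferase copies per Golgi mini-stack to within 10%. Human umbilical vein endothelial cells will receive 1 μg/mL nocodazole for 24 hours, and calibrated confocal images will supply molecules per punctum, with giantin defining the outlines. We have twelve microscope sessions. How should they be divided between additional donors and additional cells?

The allocation assumes that the remaining error is random. Yet a punctum, like the scattering cluster, may contain more than one unit. If a fraction f are pairs of equally loaded stacks, the mean converges on 1 + f times the desired value. All twelve sessions could buy a narrow interval around the wrong answer.

In these cells, about half the objects can be dimers, giving a 50% excess. Because laboratories report differing results, begin with a pilot. Serum can disperse the delivery particles, but no change of nocodazole regimen is known to separate Golgi pairs, so correct the denominator.

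Measure deconvolved giantin lengths L, and establish single-stack length l, about 0.6 μm, preferably by electron microscopy. Assign n = max(1, round(L/l)), then divide total molecules by total n in each cell. Presumed dimers should be twice as bright as singles; confirm some at higher resolution. Allocate the remaining sessions using the donor and cell variances of these corrected values.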